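A dose of biotin frees a tethered fluorescent protein so that its export can be timed. In long-starved cells, it can arrive late although other assays show normal transport, possibly because release is slow. Other cargoes using that tether would share the ambiguity.

In engineered mice, blots and sequencing can both indicate clean gene replacement despite a retained normal copy, because the other chromosome supplies normal sequence regardless. Neither pair of tests offers independent confirmation.

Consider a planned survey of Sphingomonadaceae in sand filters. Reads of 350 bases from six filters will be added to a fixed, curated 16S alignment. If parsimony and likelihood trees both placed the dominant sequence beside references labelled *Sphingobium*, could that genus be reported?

Here too, both tests rest on one unexamined input, and would reproduce its errors. The alignment occupies the position of the tether or the masking chromosome. Agreement shows only that the algorithms read it alike, and the filters' activity could be attributed to the wrong genus.

For this family, that is a suspicion. Among freshwater Comamonadaceae, however, curated alignments and labels can mislead: tribe Lhab-A2 appears to mix *Limnohabitans* with *Polaromonas* relatives.

To check, add near-full-length cultured references from every neighbouring genus, including *Sphingomonas*, *Novosphingobium* and *Sphingopyxis*. Remove the gaps and realign references and reads together. Build trees with full-length references and with all sequences trimmed to the read region. Report *Sphingobium* only if both support it, and otherwise give the family and database label.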